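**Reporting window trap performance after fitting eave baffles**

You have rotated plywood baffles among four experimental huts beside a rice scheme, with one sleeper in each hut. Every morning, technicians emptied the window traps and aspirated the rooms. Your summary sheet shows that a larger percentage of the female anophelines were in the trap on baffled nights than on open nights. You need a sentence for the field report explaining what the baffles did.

Check the counts before claiming diversion. The percentage, trap/(trap + room), can climb about 20 points with no extra captures if room counts halve. Estimate baffled-to-open ratios, with confidence intervals, for trap, room and total counts per hut-night, allowing for hut, sleeper and date.

If trap catches are flat or lower and room counts fall, report fewer mosquitoes in the room, possibly through restricted entry, with no demonstrated capture gain. If trap catches rise and totals hold, diversion is plausible. Findings differ between labs, so check which pattern your huts show.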